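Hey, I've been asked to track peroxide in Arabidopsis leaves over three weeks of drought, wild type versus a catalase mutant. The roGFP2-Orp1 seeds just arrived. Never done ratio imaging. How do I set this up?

Use a confocal, exciting sequentially at 405 and 488 nm and collecting 505 to 535 nm. A higher 405/488 ratio means a more oxidized sensor, reflecting both peroxide and reducing capacity.

1. Confirm both genotypes carry the sensor and fluoresce, since crossing takes months.
2. Practise on leaf discs infiltrated with 10 mM DTT or 10 to 100 mM peroxide. Fix settings so neither extreme saturates.
3. Image six fresh plants per genotype weekly for both drought and watered groups, weighing pots to match drying.
4. Keep lighting and time of day consistent, since catalase mutants are light-sensitive. Image immediately in perfluorodecalin, because water rehydrates leaves.
5. Subtract background and divide the channels in Fiji. Include sensor-free plants in every group, because drought increases 405 nm autofluorescence, mimicking oxidation.
6. Recheck every group's brightness and DTT and peroxide responses weekly. Prolonged redox stress may disable sensors, though this is uncertain in plants. Count dark leaves as unmeasurable, and freeze spares for a lipid oxidation assay.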